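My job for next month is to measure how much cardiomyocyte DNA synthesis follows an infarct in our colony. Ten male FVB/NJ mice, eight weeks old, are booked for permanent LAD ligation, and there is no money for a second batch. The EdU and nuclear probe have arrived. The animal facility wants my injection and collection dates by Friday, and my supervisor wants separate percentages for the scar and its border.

My instinct is to inject straight after surgery, but that mostly catches interstitial cells. Cardiomyocytes peak late in week two, and EdU does not linger, so week one would give me a tenth of the peak signal or less. I will book 200 µg intraperitoneally on days 12, 13, 14 and 15, with collection on day 17. Even then, I expect only about 0.5% of border and 2% of infarct cardiomyocyte nuclei to label, so I must count thousands. The peak is loosely established, and confirming it would take flanking windows.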